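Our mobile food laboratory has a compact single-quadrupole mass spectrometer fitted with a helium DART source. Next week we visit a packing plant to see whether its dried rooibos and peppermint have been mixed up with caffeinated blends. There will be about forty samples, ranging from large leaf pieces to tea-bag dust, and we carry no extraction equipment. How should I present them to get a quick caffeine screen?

Dry leaves can scorch and release particles in a DART stream, so your large pieces threaten the inlet as well as your dust. Holding them in forceps won't prevent that, and trapped tea could make later samples appear caffeinated. Filter paper holds the fragments back while letting caffeine out.

Using gloves, fold a 7 cm cellulose circle twice to form a cone. Drop 10 mg of leaf or 20 mg of dust into its point and clamp it closed. Centre that point on the gas axis, always at the same height, with the clamp clear of the flow and a 3 cm source gap.

Try 30 seconds in positive mode with 3 L/min helium, using 350 °C and grid 50 V for leaf, or 200 °C and 350 V for dust. These settings may not transfer to your instrument, so adjust height and temperature until triplicates of a known caffeinated blend exceed a signal-to-noise ratio of 3 at m/z 195. Run empty cones first and after positives, and confirm important results by LC-MS/MS.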